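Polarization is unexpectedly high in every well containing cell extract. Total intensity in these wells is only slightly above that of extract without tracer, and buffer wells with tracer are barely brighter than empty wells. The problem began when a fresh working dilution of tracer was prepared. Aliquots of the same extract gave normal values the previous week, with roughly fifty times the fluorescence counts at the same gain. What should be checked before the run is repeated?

Check the new tracer dilution first, because it almost certainly contains far too little fluorescent tracer. The buffer wells are dim too, which rules out quenching by the extract. With so little tracer, the reading is dominated by extract scatter and autofluorescence, which are often highly polarized.

A dilution error is likeliest, such as a unit slip, a missed addition or an intermediate mistaken for the stock. Thaw and mix the stock completely, then remake the dilution using transfers of at least 2 µL. Next is adsorption to the tube, which low-binding plastic and 0.01% Tween 20 should reduce. Also confirm the diluent's pH if the dye is fluorescein, which dims sharply in acid.

Before using more extract, read the suspect dilution, the remade one and a buffer blank with last week's settings. If the remade one restores the counts, the problem is solved. If both are dim, measure the stock's absorbance or try another aliquot, and read a known dye standard to check the filters and read height.

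Repeat the run once counts are near last week's and ideally at least ten times the extract blank. Raising the gain or subtracting background will not rescue the existing plate.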